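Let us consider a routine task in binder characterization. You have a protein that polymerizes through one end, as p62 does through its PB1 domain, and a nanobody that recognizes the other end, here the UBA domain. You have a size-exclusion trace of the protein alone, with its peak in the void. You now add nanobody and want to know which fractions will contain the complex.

Adding mass suggests that the complex will stay in the void, but a distant epitope does not guarantee that the polymer survives. A UBA nanobody can disassemble p62 with PB1 intact, making it elute much later, near an assembly-defective PB1 mutant. So run that mutant as a marker, add excess nanobody, and check every fraction for full-length p62. The evidence covers only one nanobody, so test each of yours. If it disrupts assembly, a degrader made from it may work only on cargo that is already densely clustered.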